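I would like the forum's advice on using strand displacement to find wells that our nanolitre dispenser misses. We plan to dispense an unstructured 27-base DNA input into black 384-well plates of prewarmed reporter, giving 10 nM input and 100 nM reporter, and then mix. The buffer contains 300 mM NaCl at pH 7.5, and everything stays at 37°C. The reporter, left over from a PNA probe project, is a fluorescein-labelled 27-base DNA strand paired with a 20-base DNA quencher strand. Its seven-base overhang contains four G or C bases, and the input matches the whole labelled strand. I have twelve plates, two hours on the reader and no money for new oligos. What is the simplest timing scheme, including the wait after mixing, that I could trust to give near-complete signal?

The timing depends on whether displacement is fast compared with the reader allowance, which is 120/12 = 10 minutes per plate.

A seven-base toehold with four G or C bases should give nearly the maximum rate in this salt at 37°C. Assuming 10⁶ per molar per second, the excess reporter at 10⁻⁷ M gives a rate of about 0.1 per second. Reaching 95% takes three time constants, or 3/0.1 = 30 seconds. A tenfold slower reaction would need 300 seconds, so a ten-minute wait tolerates a substantial error in that assumption.

The reporter's history might suggest unusual PNA kinetics, but both strands are DNA. Folding of the input is excluded by the description, and its complementary overhang is unlikely to be strongly structured either. The reaction should not stall at equilibrium, because the input gains seven base pairs and leaves the quencher strand no toehold for returning. Any spare quencher strand has the same sense as the input and should not sequester it.

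Only 10/100, or a tenth, of the reporter will be opened, so poor quenching could reduce the contrast, although waiting longer would not help. Delivery of a nanolitre droplet into the bulk liquid could be slow by diffusion alone, but the planned mixing deals with that.

The simplest scheme is therefore to dispense, mix, wait at least ten minutes at 37°C with the plate covered, and read each well once. Prepare each plate while the previous one is being read, starting the first before the booking. The product is stable, so waits need not match exactly. Near-complete signal is very likely, with missed wells remaining at background. The one precaution is to leave a few wells per plate deliberately without input, to define what a miss looks like.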